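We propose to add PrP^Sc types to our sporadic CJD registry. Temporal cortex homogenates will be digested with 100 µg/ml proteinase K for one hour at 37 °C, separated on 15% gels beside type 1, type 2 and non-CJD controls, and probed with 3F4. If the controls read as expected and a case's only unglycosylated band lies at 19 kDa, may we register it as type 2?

Since this assigns identity from migration, I considered whether another fragment could occupy the same position and be mistaken for type 2. That can happen in PrP typing. After only 5–10 µg/ml proteinase K, antibody 1E4 can show a 19 kDa band in type 1 brain, probably because it favors a short fragment that survives only gentle treatment.

Your proposal, however, uses 3F4 after stringent digestion. These are the conventional conditions under which 21 and 19 kDa distinguish the types, and a weakly resistant fragment would be gone. The conclusion would be sound. Register such a case as type 2, and keep the method as written.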